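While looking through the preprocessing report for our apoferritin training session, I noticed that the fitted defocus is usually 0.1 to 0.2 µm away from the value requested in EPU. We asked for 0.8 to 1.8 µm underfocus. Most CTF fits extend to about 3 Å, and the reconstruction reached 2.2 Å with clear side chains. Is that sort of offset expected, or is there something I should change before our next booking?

Yes, that offset is expected, and you don't need to change anything. EPU focuses on the support film beside the holes, so small height differences, local grid tilt and the particles' position in the ice all shift the actual defocus. Processing uses the fitted value, and your 3 Å fits and 2.2 Å map show that it's working well.

The requested range just needs to give you a spread of defocus values with enough contrast to pick particles. Your 0.8 to 1.8 µm is fine for apoferritin and many larger complexes. For something below about 150 kDa, or in thicker ice, I'd try 1.0 to 2.2 µm if the particles are hard to see.

At your next booking, keep the same routine and glance at the live CTF results for the first 50 or so movies. A steady offset is harmless, and you can simply shift the requested range if the images closest to focus are too faint. I'd only step in if the difference regularly exceeds about 0.5 µm, grows through the session or jumps between squares. In that case, check the eucentric height and that the autofocus area sits on intact film, then ask the staff to check the autofocus calibration if it persists.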